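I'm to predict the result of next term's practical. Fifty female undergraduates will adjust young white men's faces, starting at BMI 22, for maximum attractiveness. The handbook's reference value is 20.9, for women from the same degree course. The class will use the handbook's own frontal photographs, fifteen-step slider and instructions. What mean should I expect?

I'm borrowing an optimum for a new experiment, so I should ask what its precision leaves out. Repeats within one method conceal that method's contribution, which surfaces when the method changes. With faces like these, replacing frontal photographs by 3D heads in two views raises the chosen BMI by about 1.4 and removes the apparent taste for slimming.

But that needs a change of presentation, and the class will see the very images behind the reference value. Only the women are new, and a comparable group typically moves the mean by 0.1 to 0.2.

I'll predict about 20.9, give or take the class's sampling error, which means roughly one unit of slimming in these photographs. The practical can run as written.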